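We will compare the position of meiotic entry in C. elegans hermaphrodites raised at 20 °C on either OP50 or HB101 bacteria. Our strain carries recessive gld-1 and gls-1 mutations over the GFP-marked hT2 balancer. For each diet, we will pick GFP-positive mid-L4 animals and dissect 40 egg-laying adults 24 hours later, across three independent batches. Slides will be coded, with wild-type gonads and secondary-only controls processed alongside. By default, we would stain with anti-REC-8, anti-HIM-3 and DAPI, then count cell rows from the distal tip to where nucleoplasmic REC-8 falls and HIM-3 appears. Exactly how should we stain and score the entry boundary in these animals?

The scoring method depends first on which animals reach the slide. GFP marks hT2, and homozygotes for the marked balancer normally die, so GFP-positive L4s are heterozygotes with a wild-type copy of both gld-1 and gls-1. The mutations are recessive, and selecting egg-laying adults further ensures functioning germlines. The abnormal meiotic progression or ectopic proliferation that could blur the boundary in homozygotes is therefore not expected. A modest dosage effect would be shared by both diets.

The translocation could disturb pairing and extend the zone of crescent-shaped nuclei, but HIM-3 loads onto chromosome axes without requiring synapsis, so the marker boundary remains usable. The balancer's GFP is chiefly pharyngeal and will not obscure the distal gonad. Diet may shift developmental pace, but picking at mid-L4 removes most of the accumulated difference.

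During dissection and staining, gonads can break, flatten or take up antibody unevenly. Coded slides and parallel wild-type and secondary-only controls address bias and staining failure, while counting rows is less sensitive to stretching than measuring distance. REC-8 persists on meiotic chromosomes, so the relevant change is loss of its nucleoplasmic signal, as already specified.

The default method is therefore appropriate, with little risk of a misleading boundary. Dissect, fix and permeabilize both groups identically using the usual formaldehyde and methanol procedure for these antibodies, then stain with anti-REC-8, anti-HIM-3, distinguishable secondaries and DAPI. Collect z-stacks through one intact distal arm per animal. Count from the distal tip to the first row in which most nuclei have lost nucleoplasmic REC-8 and gained HIM-3, applying that rule throughout because the markers overlap over a few rows. Compare diets with batch as a blocking factor, and report the result as meiotic entry in balanced heterozygotes.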